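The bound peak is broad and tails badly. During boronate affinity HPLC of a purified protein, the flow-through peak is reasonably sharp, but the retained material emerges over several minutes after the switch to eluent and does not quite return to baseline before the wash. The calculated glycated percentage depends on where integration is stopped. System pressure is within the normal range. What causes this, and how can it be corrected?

The likeliest cause is weak or slow elution. Protein carrying several sugars keeps rebinding unless there is enough competing sorbitol. First run a blank, because the buffer change can itself produce a baseline shift that resembles a tail. If it does, subtract the blank before integrating.

If the tail is real, work through these in order:

- Strengthen the elution. Make fresh eluent with about 400 to 500 mM sorbitol, apply it as a step and hold for at least five column volumes. Less can leave protein behind and understate glycation, so confirm that more sorbitol no longer increases the bound area. Halving the flow also helps slow release, though you should compare peak widths by volume.
- Reduce secondary interactions if sorbitol makes little difference. Try 5 to 10% acetonitrile for hydrophobic binding, if the protein and column tolerate it, or separately 100 to 200 mM extra NaCl for ionic binding. For an acidic protein, salt may instead increase nonspecific binding, so first test 100 mM ammonium acetate without magnesium on an unstressed control.
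- Inject a quarter of the mass. Improved shape indicates overload, so keep the load lower.
- Clean the column according to the manufacturer's instructions, particularly if the tailing developed gradually. Fouling can occur at normal pressure. Replace the column if a previously good control still tails.

Aim for a return to baseline before the wash, then use one fixed integration window for all samples. Check with a following blank that nothing carries over, and rerun your control, since buffer changes can alter the fraction that binds.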